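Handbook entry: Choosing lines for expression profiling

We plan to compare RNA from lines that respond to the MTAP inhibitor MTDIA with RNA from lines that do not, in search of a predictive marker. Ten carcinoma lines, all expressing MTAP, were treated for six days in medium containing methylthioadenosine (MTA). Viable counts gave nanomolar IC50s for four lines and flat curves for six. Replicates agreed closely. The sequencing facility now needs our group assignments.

An IC50 for MTAP inhibition depends on exposure time, and a line that is flat at six days can have a nanomolar IC50 by day 12. Grouping these lines now could put sensitive cells on both sides of the comparison, yielding a marker of response speed. Resolve the six flat lines before sequencing.

1. **Book at least 12 days of treatment.** This matters most. The four early responders show that the compound works, but they cannot tell you how long other lines need.
2. **Cross a wide MTDIA series, from about 1 nM upward, with 0, 10 and 20 µM MTA.** Include inhibitor-free controls at each level. The cells' own MTA escapes into the medium, so sensitivity can stay hidden without a supplement.
3. **Renew medium and both compounds every 48 hours.** This keeps exposure steady.
4. **Count viable cells in an aliquot on days 4, 8 and 12, replating the rest into larger vessels.** Crowded controls stop growing and mask inhibition.
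5. **Correct and normalize the counts.** Divide each total by the product of the fractions kept at earlier splits, then by the corrected control at the same MTA level. This accounts for sampling losses and for MTA's own effect. The absolute IC50 is the dose giving 0.5.
6. **Extend the run if the IC50 is still falling, and repeat conflicting results.** Intermediate readings can be erratic.
7. **Assign groups, recording the day and MTA concentration with each IC50.** Only lines that stay flat throughout qualify as nonresponders.

Slow lines may initially compensate by making more MTAP, but that evidence is correlative, so a blot cannot assign groups. The 12-day guide comes from only a few prostate lines. Check that each of our IC50s has settled before submitting RNA.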